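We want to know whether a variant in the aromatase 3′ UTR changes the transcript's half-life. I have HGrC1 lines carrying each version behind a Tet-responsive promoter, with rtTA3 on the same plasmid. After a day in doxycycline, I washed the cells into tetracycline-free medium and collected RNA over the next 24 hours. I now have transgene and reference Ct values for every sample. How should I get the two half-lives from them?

Normally you would fit an exponential decay and divide ln 2 by the rate constant, but that assumes washout stops transcription. In HGrC1 it probably does not. The line was immortalized using Tet-Off and still expresses tTA, which takes over your promoter as doxycycline leaves and rtTA3 lets go. Continued synthesis could make even a short-lived message look very stable.

Before fitting anything, compare cultures that never received drug with cultures treated for 24 and 48 hours. Take ΔCt as transgene Ct minus reference Ct, then compute 2^(untreated ΔCt − treated ΔCt). I expect abundant RNA in both and a ratio near one, although the ratio is a mechanistic prediction and depends on the activators' relative strength. Confirm the cause in parental cells with a Tet-responsive reporter lacking rtTA, whose signal should drop with doxycycline.

If untreated expression is high, your washout series cannot give trustworthy half-lives. Repeat it in a tTA-free host, after verifying that expression without drug is a small fraction of the induced level.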